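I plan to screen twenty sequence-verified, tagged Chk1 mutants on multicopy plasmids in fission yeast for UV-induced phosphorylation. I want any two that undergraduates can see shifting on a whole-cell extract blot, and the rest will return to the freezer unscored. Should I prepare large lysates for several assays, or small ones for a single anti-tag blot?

The usual worry with a collection is mislabelled clones, but yours are sequenced. More interesting is that one test will judge responders of differing strength, so the weak ones may look inactive. This happens with multicopy Chk1, where a phosphorylated mutant can show no shift although wild type does.

That misleads only if you interpret the negatives or need the mutants you missed. You will leave them unscored, and one whose phosphorylation is invisible in extract would be useless to your class anyway.

Make the small lysates. Irradiate at 100 J/m², allow a recovery that gives a strong wild-type shift, and run untreated and irradiated samples side by side. A clear induced shift is a valid positive, so take the two clearest.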